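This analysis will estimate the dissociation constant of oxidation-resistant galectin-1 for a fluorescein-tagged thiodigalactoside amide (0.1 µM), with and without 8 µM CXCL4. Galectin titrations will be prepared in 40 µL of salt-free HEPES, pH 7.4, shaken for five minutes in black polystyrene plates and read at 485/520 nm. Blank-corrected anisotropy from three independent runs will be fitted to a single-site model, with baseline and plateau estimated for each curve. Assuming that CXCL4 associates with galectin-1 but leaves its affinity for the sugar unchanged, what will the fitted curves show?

CXCL4 is cationic and fluorescein is anionic, so in salt-free buffer some probe could associate with CXCL4 and tumble more slowly. This would raise the zero-galectin anisotropy, but each curve has its own fitted baseline, so an offset will not be read as tighter binding. To shift the dissociation constant appreciably, CXCL4 would have to sequester much of the probe, with about half needed for a twofold change, and the apparent affinity would then be weaker. That requires micromolar binding, which is unlikely for a small, lightly charged dye conjugate and would be obvious in the baseline.

We therefore expect two saturating curves with the same midpoint and dissociation constants that agree within the variation among the three runs. The plateau may be somewhat higher with CXCL4 because the complex is larger, although local motion of the fluorescein may hide this. Once normalised to their own baselines and plateaus, the curves should overlap. We will report this as unchanged sugar affinity, which is fully compatible with CXCL4 binding elsewhere on galectin-1.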